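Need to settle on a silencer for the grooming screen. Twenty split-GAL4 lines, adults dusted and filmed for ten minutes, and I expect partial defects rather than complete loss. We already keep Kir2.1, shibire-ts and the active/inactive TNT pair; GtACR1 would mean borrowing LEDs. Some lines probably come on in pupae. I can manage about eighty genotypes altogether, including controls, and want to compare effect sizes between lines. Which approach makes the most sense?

I'd borrow the LEDs and use GtACR1. It silences only during the assay, so pupal expression is much less of a worry, and it avoids heat, which alters grooming. Both matter when you're comparing partial defects.

Twenty experimental crosses, twenty driver-only controls, and an empty split-GAL4 crossed to GtACR1 come to 41 genotypes. Add a line known to impair grooming as a positive control, and save the remaining capacity for confirming hits.

- Rear the flies in the dark and feed adults about 0.5 mM all-trans-retinal for three days, controls included.
- Film under infrared and use green light near 530 nm, starting around 20 to 50 µW/mm². Pilot for the lowest intensity that works for the full ten minutes, and check that the arena stays cool and evenly lit.
- Give every genotype the same light and amount of dust, with the empty split control in every session.
- Start with 15 to 20 flies per genotype, matched for age and sex and spread over at least three days.
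- Score blind, and record walking too, so that general motor problems don't pass as grooming defects.

Report each line's difference from same-day controls with a confidence interval. The ranking will partly reflect driver strength, so check expression in your best hits.

If the LEDs fall through, use shibire-ts, reared at 18 to 20°C and tested at about 31 to 32°C after ten minutes of warming, with controls equally warm. Kir2.1 is useful for confirming hits, particularly if you can add tub-GAL80ts to restrict it to adults, but that won't work with split-GAL4 lines using the usual p65 or VP16 activation domains, which GAL80 doesn't repress. I'd leave the TNT pair out of the primary screen, since it acts during development and the inactive crosses would cost another twenty genotypes.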